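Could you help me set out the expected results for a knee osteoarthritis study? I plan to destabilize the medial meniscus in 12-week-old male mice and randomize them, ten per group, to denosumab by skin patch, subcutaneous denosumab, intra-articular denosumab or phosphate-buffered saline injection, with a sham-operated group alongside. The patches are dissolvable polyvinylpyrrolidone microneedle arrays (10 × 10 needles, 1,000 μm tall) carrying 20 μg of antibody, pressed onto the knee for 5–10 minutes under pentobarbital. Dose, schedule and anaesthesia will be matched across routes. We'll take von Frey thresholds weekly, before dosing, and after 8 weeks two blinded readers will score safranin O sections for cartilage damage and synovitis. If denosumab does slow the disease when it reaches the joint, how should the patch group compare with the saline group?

Needles 1,000 µm tall readily cross thin mouse skin and should deposit antibody close to the joint, although only part of the 20 µg will enter it. I am taking the drug's activity as given, which in practice calls for mice with humanized RANKL, since denosumab does not recognize the ordinary mouse protein.

Could the needling or polymer provide a benefit of its own? Brief skin puncture might alter sensitivity for a while, but you measure thresholds before dosing, when those effects should have faded. Polyvinylpyrrolidone is largely inert, and neither it nor the punctures would correct the instability that wears the cartilage for eight weeks. They are unlikely to produce appreciable structural protection.

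Provided enough antibody reaches the joint, the patch group should therefore have **lower cartilage damage scores, better retained safranin O staining, probably less synovitis, and higher von Frey thresholds than the saline group**. Expect partial protection, with values falling between those of the saline and sham animals.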